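The pellet of vesicles spun from an infected cell culture also contains virus particles, whose RNA is easily mistaken for vesicle cargo. For certain viruses, moderate heat with an RNA-digesting enzyme clears the intruder while vesicles survive. More generally, things collected together get counted together until a selective treatment parts them.

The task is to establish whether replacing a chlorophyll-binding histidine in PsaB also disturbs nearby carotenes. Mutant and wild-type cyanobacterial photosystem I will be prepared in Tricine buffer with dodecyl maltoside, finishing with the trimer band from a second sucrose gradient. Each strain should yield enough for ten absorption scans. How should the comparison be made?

Whenever recovery in one fraction defines what a particle contains, passengers are added to its inventory. Here the trimer replaces the vesicle, and loosely bound carotenoid replaces the virus. Two gradients can leave unequal loads, giving an apparent mutation effect of either sign at 350–520 nm. The heat treatment doesn't carry over, and harsher detergent could strip integral pigments, so use gentle repurification.

1. Record both spectra at an absorbance near 0.8 at 680 nm.
2. Dilute the remaining material twofold in 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside.
3. Spin both through 10–30% sucrose in that buffer at 240,000 × g for 12 hours, then remeasure the trimers.
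4. Divide each spectrum by its 550–750 nm area, multiply by its chlorophyll count per monomer, and subtract wild type from mutant at each stage.
5. If the carotenoid signal only shrinks, repeat the gradient to see whether it levels off. Attribute to the trimer's own pigments only what remains stable.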